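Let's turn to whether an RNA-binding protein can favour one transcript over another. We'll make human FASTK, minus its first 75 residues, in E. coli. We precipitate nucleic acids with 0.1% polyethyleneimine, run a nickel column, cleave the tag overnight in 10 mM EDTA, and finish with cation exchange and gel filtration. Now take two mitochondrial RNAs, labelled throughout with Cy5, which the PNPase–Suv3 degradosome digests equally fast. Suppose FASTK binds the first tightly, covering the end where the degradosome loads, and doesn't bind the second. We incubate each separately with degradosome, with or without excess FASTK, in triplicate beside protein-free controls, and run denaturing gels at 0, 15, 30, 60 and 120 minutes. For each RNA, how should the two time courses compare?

We would expect FASTK to protect only the RNA it binds. The degradosome needs an accessible 3′ end, from which Suv3 unwinds the RNA and feeds it into PNPase. With excess FASTK bound tightly over that end, most copies of the first RNA cannot be loaded, while the second remains fully available.

Could a nuclease carried over from E. coli spoil this comparison? It would enter only the reactions containing FASTK, and enough of it could hide protection by cutting the exposed body of the RNA. However, we have removed nucleic acids and much of their associated protein with polyethyleneimine, then separated by nickel affinity, charge and size. A nuclease is unlikely to follow FASTK through all those steps in amounts that rival the added degradosome. It would also speed up RNA loss, the opposite of protection, and we would see the second RNA disappearing faster whenever FASTK was present.

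So our expectation holds. Without FASTK, both full-length bands should fade at the same rate, while the protein-free controls stay intact. With FASTK, the first RNA should persist much longer, perhaps declining slowly over the 120 minutes as the protein occasionally lets go. The second RNA should disappear at essentially the same rate with or without FASTK.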